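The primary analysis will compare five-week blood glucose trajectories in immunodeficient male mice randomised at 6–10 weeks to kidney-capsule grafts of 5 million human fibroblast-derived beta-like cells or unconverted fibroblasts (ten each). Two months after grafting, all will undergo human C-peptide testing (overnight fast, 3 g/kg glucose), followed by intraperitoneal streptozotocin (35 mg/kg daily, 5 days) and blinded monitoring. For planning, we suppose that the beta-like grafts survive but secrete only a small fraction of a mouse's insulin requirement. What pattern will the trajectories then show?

Both groups are expected to become hyperglycaemic and remain so. Glucose should start in the normal range, climb over roughly one to three weeks after streptozotocin, and stay high through week five. The beta-like group may rise more slowly or level off somewhat lower, but the curves could largely overlap, and normal glucose is not expected to be maintained.

Streptozotocin enters mouse beta cells readily through GLUT2, whereas human beta cells are comparatively resistant. The grafts should therefore persist while much of the host's insulin supply is lost. However, a small fraction of the required insulin cannot replace that loss. Human C-peptide may be detectable before treatment in the beta-like group and absent in controls, since the assay detects secretion well below that needed to control glucose.

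This low-dose regimen will leave some mouse beta cells working, especially without a lymphocyte response to extend the damage. Could those survivors produce protection that we wrongly credit to the graft? They would have to be spared preferentially in the beta-like group. The mice are randomised, of one sex, and given the same surgery and dosing, and such a weak graft should barely alter host beta-cell activity at the time of injection. Residual function will therefore affect the severity and scatter of diabetes in both arms. If the dose proved too mild, the fibroblast controls would also stay near normal, and we would see no graft advantage.

We will compare whole trajectories with a repeated-measures model, reporting the group difference over time and its confidence interval. With ten mice per arm, a slight benefit may go undetected. Rising glucose in both arms, alongside human C-peptide in the beta-like group, will be read as grafts that secrete insulin but too little to prevent diabetes. A consistently lower, though still diabetic, curve will be read as partial benefit from the graft.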